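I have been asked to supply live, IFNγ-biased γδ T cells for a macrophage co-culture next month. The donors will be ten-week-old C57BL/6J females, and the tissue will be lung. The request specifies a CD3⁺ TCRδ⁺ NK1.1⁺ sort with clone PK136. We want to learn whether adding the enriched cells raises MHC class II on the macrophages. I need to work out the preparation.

My first thought is whether NK1.1 points toward the right subset. It misleads in FVB/n lung and lymph nodes, where the staining is higher on CD27⁻ cells inclined to make IL-17. With those donors, I would run a cytokine pilot and consider CD27 instead. These donors are C57BL/6J, in which NK1.1 is higher on the CD27⁺, IFNγ-biased cells. The requested marker is a reasonable one, and I have no cause to redesign the sort.

That leaves the ordinary practical work.

1. I will count the wells and work backward to the number of animals. A lung gives roughly 5,000 sorted γδ T cells in total, and I am taking only a fraction, so I will pool lungs for each replicate.
2. I will make single-cell suspensions, filter them and keep them cold. After blocking Fc receptors, I will stain with a viability dye and antibodies to CD3, TCRδ and NK1.1.
3. I will prepare single-stain controls for compensation and a fluorescence-minus-one tube to position the NK1.1 boundary.
4. At the sorter, I will select live singlets, then CD3⁺ TCRδ⁺ events, then NK1.1⁺ events. The T cell gates matter because conventional NK cells also carry NK1.1.
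5. I will collect into cold complete medium and, if numbers allow, rerun a small portion to see that the cells fall inside the intended gates.
6. I will plate equal numbers of viable cells across the co-culture wells and keep macrophage-only wells as the baseline for MHC class II.

On the handover sheet, I will describe the product as enriched for IFNγ-biased cells, since a surface gate does not make every cell a producer. Enrichment is what this experiment calls for. I am booking the NK1.1⁺ sort as requested.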